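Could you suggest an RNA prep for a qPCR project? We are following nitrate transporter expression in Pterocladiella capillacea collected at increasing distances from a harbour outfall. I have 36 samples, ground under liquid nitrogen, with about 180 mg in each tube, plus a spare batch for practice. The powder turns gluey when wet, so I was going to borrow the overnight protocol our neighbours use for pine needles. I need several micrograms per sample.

Pterocladiella is an agar-producing red, related to Gelidium, and that matters more than its stickiness. The pine protocol is probably CTAB with lithium chloride, which suits phenolic-rich browns. Reds contain fewer interfering compounds, so long handling and precipitation probably just cost you RNA. Expect roughly four times as much or more from guanidine and silica, usually in better condition.

Use a standard plant RNA column kit, or vortex the frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Clear it at 15,000 g for five minutes at room temperature. Combine the supernatant with one volume of absolute ethanol and bind it to a silica RNA column. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol. Binding and wash spins take one minute at 8,000 g. Dry for five minutes at 13,000 g, elute in 20 µL of water and treat with DNase.

Few agar producers have been tested, so first extract three spare aliquots and look for 28S/18S ratios of at least 1.0.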